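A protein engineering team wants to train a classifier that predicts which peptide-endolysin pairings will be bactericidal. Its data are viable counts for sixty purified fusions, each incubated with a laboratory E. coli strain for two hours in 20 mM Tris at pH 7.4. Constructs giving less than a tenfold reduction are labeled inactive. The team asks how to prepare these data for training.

Each count reflects the protein, buffer, pH and exposure together. With the last three fixed, an incapable protein and one that kills only in HEPES or more alkaline Tris receive identical labels. The classifier would inherit that confusion.

Separating them requires new measurements. Assay all sixty in 20 mM Tris and HEPES, each at pH 7.4 and 8.0, plating neutralized samples after 0, 1, 3, 6 and 12 hours at 37°C. Compute log10(control CFU/treated CFU) using healthy matched controls, confirm new positives in three cultures, and train with the conditions attached to each label.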